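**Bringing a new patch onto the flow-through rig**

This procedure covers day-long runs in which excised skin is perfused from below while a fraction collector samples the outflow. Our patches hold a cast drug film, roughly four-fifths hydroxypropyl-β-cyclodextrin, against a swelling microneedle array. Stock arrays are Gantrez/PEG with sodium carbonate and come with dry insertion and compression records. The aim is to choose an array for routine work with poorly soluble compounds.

Approve the array and film together. Batch records describe dry needles, whereas stock arrays bathed in concentrated cyclodextrin may leave their points embedded by the end of a day. What little evidence exists comes from tablets, but a dissolving film supplies the same excipient, so verify its effect directly.

1. **Prepare PVA/PVP arrays as the default.** Blend, by weight, 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid in water. Mould, dry and cure at 130 °C for three hours. This network is more likely to withstand the film than our stock gel.
2. **Mount every candidate in skin with the real film for 24 hours.** The onset of damage is unknown, so a brief exposure cannot stand in for full wear.
3. **Include channels with glucose in place of cyclodextrin.** This sugar is similar to cyclodextrin's subunits but cannot enclose other molecules. These channels show what hydration and peeling do by themselves.
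4. **View both surfaces under the stereomicroscope before cleaning.** Wiping can remove fragments. Map any filled pores onto the array, since a detached tip is easily mistaken for drug residue.
5. **Log the percentage lost in each channel.** Divide the number of needles missing tips by the original needle count and multiply by 100. Separate entries show whether failure is consistent.
6. **Use the controls to choose the remedy.** Breakage restricted to cyclodextrin films suggests an incompatible gel, which should be replaced. Breakage with glucose as well calls for a review of curing, swelling and handling. Keep the solubiliser, because delivery depends on it.
7. **Rank outflow data last.** Good flux cannot qualify a patch that leaves polymer behind.

Repeat this procedure for a different cyclodextrin, a lower loading, a carbonate-free gel or a shorter wear period, as the outcome may differ. Needles designed to dissolve in skin are exempt.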